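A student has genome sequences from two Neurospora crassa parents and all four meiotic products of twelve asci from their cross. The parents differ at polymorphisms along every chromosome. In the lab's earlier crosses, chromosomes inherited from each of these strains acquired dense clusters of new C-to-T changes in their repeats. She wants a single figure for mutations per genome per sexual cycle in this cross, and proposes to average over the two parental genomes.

Mutations in an ascus mostly originate before the parental nuclei fuse, when repeat-induced point mutation (RIP) alters duplicated DNA within each nucleus. A change fixed in one parental genome is copied before meiosis and reaches two of the four products. Each ascus therefore records one cycle for each of two genomes.

Call their rates rA and rB. Across n asci, the expected number of 2:2 mutations is n(rA + rB), so dividing by 2n gives the parental mean. That mean misrepresents proficient strains when one parent largely lacks RIP, as the Mauriceville isolate FGSC2225 does even with a proficient partner. One term is then close to zero, and the mean is about half the proficient rate.

Here, each parent's own chromosomes have already acquired fresh RIP clusters. Both are proficient, so the student's average is right and no pilot cross is needed. The calculation follows.

1. Count each 2:2 mutation once per ascus, since its two copies represent one event. Assign it to a parent using flanking polymorphisms, and report the rare 3:1 events separately.

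2. Because detection varies with repetitiveness, sort the counts into duplicates (self-alignments exceeding 65% identity over at least 100 bp), their 400 bp flanks, and everything else.

3. An observed count is approximately the true count multiplied by the recovery fraction. Estimate that fraction with simulated mutations in each class, divide by it, and sum the classes to obtain the parental totals CA and CB.

4. It follows that rA = CA/12 and rB = CB/12, and the requested mean is (CA + CB)/24.

5. As routine quality control, expect nearly nine tenths of each genome's mutations in duplicates, mostly as strand-clustered C-to-T or G-to-A changes. That concentration also means any coding rate must be counted directly.

She can report the mean for this cross. Calling it typical of the species would take several crosses, because proficient strains differ widely.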